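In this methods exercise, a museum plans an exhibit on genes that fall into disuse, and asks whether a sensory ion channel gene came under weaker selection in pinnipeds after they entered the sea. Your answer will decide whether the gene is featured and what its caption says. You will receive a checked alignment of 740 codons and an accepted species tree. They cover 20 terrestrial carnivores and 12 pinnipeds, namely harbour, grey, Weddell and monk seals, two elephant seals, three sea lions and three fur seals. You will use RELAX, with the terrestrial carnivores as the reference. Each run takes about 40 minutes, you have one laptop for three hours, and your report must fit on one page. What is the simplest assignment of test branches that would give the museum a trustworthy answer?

The obvious assignment is to test the whole pinniped clade. RELAX fits one change in selection intensity, K, to all test branches, so the question is whether they share the history your caption would describe.

Separate entries into the sea would undermine pooling, but true seals, sea lions and fur seals descend from one aquatic ancestor. The missing walrus does no harm, since your species still span the deepest split among living pinnipeds. Testing only the tips might seem simpler, but the internal branches were marine too, and leaving them in the reference would blur the contrast.

The stem leading to the group is different. The transition happened somewhere along it, so it probably mixes terrestrial and aquatic history and belongs cleanly to neither set.

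Could misalignment imitate decay? Your alignment is checked, which largely answers that. Could one family drive the result? That remains possible, because a shared habitat need not mean shared sensory needs, and it would change the caption. The main run plus one for each family takes 3 × 40 = 120 minutes, leaving an hour for writing.

I would therefore label all terminal and internal branches descending from the pinnipeds' last common ancestor as one test set, keep the terrestrial branches as reference, and leave the stem unassigned. As the one precaution, repeat with only true seals and then only eared seals as the test, leaving the other pinniped branches unassigned. Look for agreement in the direction of K, since these smaller tests have less power.

I am confident in this assignment, though it cannot guarantee a signal. Feature the gene if the main run gives K significantly below one and both families agree, with a caption saying that selection weakened, since that result alone would not show that the gene stopped working.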